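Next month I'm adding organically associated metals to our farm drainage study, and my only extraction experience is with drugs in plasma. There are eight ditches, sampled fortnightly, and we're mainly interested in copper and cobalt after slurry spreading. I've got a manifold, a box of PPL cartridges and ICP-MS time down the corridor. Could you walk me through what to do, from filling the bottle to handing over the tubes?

Fill acid-washed polyethylene bottles, keep them cold and filter at 0.45 µm that day. Save subsamples for dissolved organic carbon and metals, acidifying the latter with nitric acid.

Bring the rest to pH 2 with trace-metal-grade HCl. Acid releases some bound metal, but protonated organic matter sticks so much better that fresh water generally yields more copper and cobalt.

Assuming 500 mg cartridges, wash with methanol and dilute HCl, then condition with 6 mL each of methanol and 0.01 M HCl. Load 100 to 250 mL at 5 mL/min, keeping carbon below 10 mg.

Rinse with 10 mL of 0.01 M HCl, dry, and elute with 6 mL methanol. Evaporate completely, digest in ultrapure nitric acid and dilute to 10 mL at 2% acid for ICP-MS.

Include a field blank and duplicate each trip. Practise on one ditch first, keeping the flow-through and rinse to check your metal balance. Try natural pH alongside, since slurry may behave differently. Report results as PPL-extractable at pH 2.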